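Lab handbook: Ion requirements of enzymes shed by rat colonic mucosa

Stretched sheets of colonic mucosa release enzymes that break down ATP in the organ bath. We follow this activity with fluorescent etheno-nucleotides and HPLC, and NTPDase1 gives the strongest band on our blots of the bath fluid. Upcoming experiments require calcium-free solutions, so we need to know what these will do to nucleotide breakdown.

Measure the ion dependence of ATP hydrolysis and ADP hydrolysis in separate reactions. NTPDase1 accepts Ca²⁺ or Mg²⁺, which suggests mild slowing without calcium, but a mixture need not follow its strongest band. In the mixture released from bladder lamina propria, EGTA with Mg²⁺ speeds ATP hydrolysis and blocks ADP hydrolysis, so ADP accumulates. Findings differ between labs, so establish the pattern for colon yourself.

1. Collect enzymes in normal buffer and remove the tissue. Changing ions earlier could alter what is released.
2. Concentrate about 3 ml to 80 µl on a 10 kDa filter, wash twice with test buffer, and bring to 200 µl. Wash controls identically, since spins can cost activity.
3. Compare 1.8 mM Ca²⁺ plus 1.2 mM Mg²⁺, calcium alone, magnesium with 5 mM EGTA, and EGTA with neither ion. This separates the ions' contributions. EGTA plus 5 mM EDTA provides the negative control.
4. For every buffer, run one reaction with 2 µM etheno-ATP and another with 2 µM etheno-ADP at 37°C. This matters most, because ADP buildup from ATP can mean faster production, slower removal, or both.
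5. Sample every two minutes for ten minutes, then less often up to an hour. Quench in cold pH 4 buffer to fix each time point.
6. Express each HPLC species as 100 × its amount / total etheno-purines. Compare whole curves with matched controls and with enzyme-free substrate, which reveals spontaneous breakdown.
7. Read any ADP buildup against both ATP loss and the ADP-only reaction. If AMP forms from ATP but not from ADP, try an ENPP inhibitor, because direct cleavage to AMP can conceal the block.

Before attributing an effect to calcium, add calcium back and also omit it without EGTA, since EGTA binds trace metals too.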